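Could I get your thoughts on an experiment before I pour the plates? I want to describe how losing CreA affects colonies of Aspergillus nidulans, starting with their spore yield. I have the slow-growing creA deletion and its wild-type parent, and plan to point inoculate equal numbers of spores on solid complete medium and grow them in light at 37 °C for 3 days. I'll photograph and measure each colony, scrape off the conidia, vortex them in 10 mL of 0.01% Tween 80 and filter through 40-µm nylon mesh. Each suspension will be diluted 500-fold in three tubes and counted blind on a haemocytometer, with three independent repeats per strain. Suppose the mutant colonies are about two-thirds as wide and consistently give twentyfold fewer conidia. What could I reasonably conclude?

The obvious reading is that losing CreA cuts spore yield. But could a slow grower simply be behind on day three? Two-thirds the width means about 44% of the area, so size explains a little over twofold, leaving roughly ninefold fewer conidia per unit area. Your mutant would be about as wide as a two-day wild-type colony, and that should already be sporulating well, since conidiation starts within roughly a day. Allowing for the immature rim trims the gap somewhat, but slow growth alone won't get you to twentyfold. So the reading holds: the deletion makes smaller colonies with markedly reduced conidiation at three days. Pour the plates, and report yield both per colony and per area.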